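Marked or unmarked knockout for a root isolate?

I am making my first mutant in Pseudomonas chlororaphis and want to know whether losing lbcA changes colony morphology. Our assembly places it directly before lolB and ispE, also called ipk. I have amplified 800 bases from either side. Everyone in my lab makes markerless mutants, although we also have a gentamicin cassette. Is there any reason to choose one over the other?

Accepted answer: Use the cassette here. The next two genes are essential, and a markerless deletion can lower their expression even when the frame is preserved, so counterselection may return nothing but wild type.

Clone the cassette between your arms, reading the same way as lolB, with its promoter included and no terminator. Keep lolB's start codon and ribosome-binding site, and maintain gentamicin during counterselection. Do not flip the marker out, since its promoter may keep the mutant alive. This advice extrapolates from sparse P. aeruginosa evidence, so check downstream expression by RT-qPCR.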